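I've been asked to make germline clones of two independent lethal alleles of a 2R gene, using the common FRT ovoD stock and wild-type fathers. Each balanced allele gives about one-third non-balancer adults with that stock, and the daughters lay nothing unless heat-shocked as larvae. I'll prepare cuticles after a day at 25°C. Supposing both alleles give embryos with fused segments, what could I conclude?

I'm relying on an old stock to be normal at a locus it was never chosen for, and such a stock's private defects can pass for findings. The Gardnerella vaginalis reference strain, probably through a broken gene, secretes no detectable formate and so misrepresents its species.

This very ovoD chromosome is lethal over grainyhead (grh) alleles, probably because it is inserted in grh. Those clones have to be made over FRT GFP, with dark embryos picked by hand. But that trouble requires the mutant/ovoD combination to die, and a third is exactly the share expected when it survives. My alleles are fine over it.

I'll use ovoD as planned, heat-shock the larvae and collect from non-balancer daughters. With two independent alleles agreeing, and fathers supplying a good copy, fused segments would support a maternal requirement for this gene in segmentation.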